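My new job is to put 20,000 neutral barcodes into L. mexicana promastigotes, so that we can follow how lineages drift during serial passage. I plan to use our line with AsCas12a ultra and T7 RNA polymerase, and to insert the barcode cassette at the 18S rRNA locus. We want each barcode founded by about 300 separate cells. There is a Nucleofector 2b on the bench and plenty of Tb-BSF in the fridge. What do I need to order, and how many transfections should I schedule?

The number that governs everything is 20,000 × 300, or 6 million founders. Growing the culture afterwards only copies the founders I already have.

The buffer in the fridge is the wrong tool at this scale. Even with Cas12a cutting, Tb-BSF gives this line about a twentieth of the transfectants per cell that the Lonza Basic Parasite Nucleofector kit protocol does. The kit reaches about 1%, so I am choosing between roughly 600 million cells and 12 billion. I will order the kit.

Its advantage hasn't been pinned on any one component, so I will use its reagent, its cuvettes and its smaller volume as a set. My bench plan follows.

1. I will clone the barcodes into pTB105 and linearize with PacI. The 350 nt arms can stay, because longer arms add nothing when the locus is cut.
2. I will prepare T7-driven template DNA for crRNA-4. That guide is about four times better than crRNA-1 in Tb-BSF, and I won't improvise a nearby one.
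3. For each cuvette, I will bring 10 µg of donor and 10 µg of template to 20 µL in ultrapure water.
4. I will take up 10⁸ cells in 100 µL of kit reagent, add the DNA, and give the 120 µL a single X-001 pulse in a kit cuvette.
5. The first cuvette will be a pilot, diluted into plates straight away for selection. My efficiency is −ln(empty fraction) divided by the cells seeded per well.
6. I will divide 6 million by (10⁸ × efficiency) to get the cuvette count.

Should half the wells stay empty at 100 cells each, the rate would be 0.69%, calling for nine cuvettes instead of the six needed at 1%. A good total doesn't ensure an even pool, so I will sequence the barcodes before the first passage. The pilot goes on the calendar first.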